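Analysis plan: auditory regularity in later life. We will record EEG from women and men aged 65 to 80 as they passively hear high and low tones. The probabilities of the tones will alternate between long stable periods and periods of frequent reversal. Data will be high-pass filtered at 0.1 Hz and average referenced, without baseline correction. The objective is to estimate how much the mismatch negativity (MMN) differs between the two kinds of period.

Rationale. With this preprocessing, the customary requirement of five preceding identical tones yields a clear MMN but sometimes fails to detect its enlargement during stable periods. A two-tone minimum with matched standards detects that enlargement. Because the advantage is known for one paradigm in healthy young men and is not established in older adults, we will examine how much labelling matters in our sample.

Trial sets. In set A, deviants will be pitch changes preceded by at least two identical tones. Standards will be repeats with the same minimum history, subsampled until they equal the deviants in number at every preceding run length. In set B, deviants will require at least five identical predecessors, and standards will be the sixth tones of runs.

Estimation. Both sets will come from identically preprocessed recordings. For each, we will calculate (deviant − standard) in stable periods minus (deviant − standard) in volatile periods.

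Reporting. A strong overall MMN will not be used to vouch for a null interaction. We will present both interaction estimates side by side with their confidence intervals.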